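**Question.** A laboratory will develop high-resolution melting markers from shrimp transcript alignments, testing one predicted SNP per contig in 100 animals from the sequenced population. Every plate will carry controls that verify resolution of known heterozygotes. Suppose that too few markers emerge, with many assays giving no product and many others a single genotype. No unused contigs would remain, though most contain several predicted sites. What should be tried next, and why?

**Model answer.** Inadequate melting resolution is the obvious worry, but the heterozygote controls would reveal it.

The important feature is that the next attempt must reuse one of two sets of rejects. Changing position helps when a fault belongs to the position. It helps much less when the fault lies in information used to choose every position.

A missing product probably reflects an intron or primer mismatch, which a different amplicon can avoid. A uniform genotype probably traces to read errors or a rare haplotype, either of which can create apparent SNPs throughout an alignment. Favouring contigs because they amplified well could thus consume the budget while recoverable markers are abandoned.

The laboratory should first redesign on the contigs that gave no product, targeting another SNP with different primer sites. In fish GoldenGate panels, failure barely carries over, so such contigs perform like untried ones. Monomorphism carries over strongly, raising the cost from about two assays per marker to three. Those figures are thinly supported, and dense polymorphism in shrimp could make failures recur more often. It should therefore pilot both classes, multiply amplification success by the polymorphic fraction for each, and keep monomorphic contigs last unless that comparison overturns the order.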